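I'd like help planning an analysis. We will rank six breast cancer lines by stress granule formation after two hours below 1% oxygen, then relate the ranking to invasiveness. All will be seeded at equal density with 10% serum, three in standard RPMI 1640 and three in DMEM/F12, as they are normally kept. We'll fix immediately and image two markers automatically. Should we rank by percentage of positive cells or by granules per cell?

Either measure assumes that the lines face the same test, yet each brings its own nutrient mixture into the chamber. If one mixture contains something that quiets the response, the recipe gets recorded as a trait of the cells. No statistic can untangle the two when each line is seen in only one medium.

DMEM/F12 supplies about 0.5 mM sodium pyruvate, whereas standard RPMI has none. Pyruvate can keep glioblastoma cells from assembling granules in acute hypoxia, conceivably through its antioxidant action. For breast lines this is a suspicion, but if it applies, your three DMEM/F12 lines will sink in the ranking, and could create or conceal a relationship with invasiveness.

Arrange the experiment so that the ranking comes from one pyruvate-free medium. Grow each line as usual, then rinse and transfer all six to high-glucose DMEM with glutamine, 10% serum and no pyruvate about an hour before exposure. Beforehand, pilot each line in its own medium, in the common medium, and in the common medium with 1 mM pyruvate, at both oxygen levels. A drop with added pyruvate would tell you which lines are sensitive. For the main run, score at least 100 cells per condition in triplicate, rank on the percentage positive without pyruvate, and report granules per positive cell as a second measure.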